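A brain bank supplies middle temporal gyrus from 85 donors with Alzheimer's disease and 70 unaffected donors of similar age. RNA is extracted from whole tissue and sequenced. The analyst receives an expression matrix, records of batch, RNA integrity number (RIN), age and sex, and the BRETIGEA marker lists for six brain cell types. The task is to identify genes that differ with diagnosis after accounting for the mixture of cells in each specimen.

The natural first move is to score all six types and enter them as covariates. However, an estimator yields a score whether or not its markers track anything in common. In aged cortex, BRETIGEA's oligodendrocyte progenitor (OPC) markers are nearly unrelated to one another, and their score varies with the markers chosen. The default is therefore to adjust for the other five types. The first three steps below confirm that choice and deserve the most care.

1. Measure agreement. Take the top 100 markers per type, a convenient number, and compute the median Pearson correlation over all marker pairs across samples. OPCs typically fall near 0.1 and usable types around 0.4–0.8. These are informal benchmarks.
2. Measure stability. Sample 50 of each type's top 500 markers at random, using 25 of 250 for OPCs, and estimate composition. Do this 100 times and correlate the runs. The smaller OPC draw may itself add instability, so read this alongside step 1.
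3. Exclude types that perform badly on both. Do not substitute a score's correlation with its own markers, which is circular, or a comparison of nested lists, whose overlap inflates agreement.
4. Estimate the retained types using BRETIGEA's singular value decomposition scores, or the digital sorting algorithm with medians of linear-scale marker expression.
5. Fit expression not previously corrected for covariates as `~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`. Omit one reference type if the estimates sum to one.
6. Inspect the estimates. Cases should have modestly lower neuronal and higher microglial values, although these cannot measure absolute cell loss.
7. Compare with an unadjusted fit, which tends to inflate neuronal decreases and glial increases while concealing the reverse.

Assigning a change to one cell type requires further modeling and replication. Reassess OPCs for other regions, ages or panels. The harm done by retaining their score has not been quantified, but fitting both designs shows how much it matters in a given dataset.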